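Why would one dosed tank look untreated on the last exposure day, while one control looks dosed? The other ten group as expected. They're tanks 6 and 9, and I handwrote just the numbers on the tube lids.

Most likely the two tubes were swapped, because a handwritten 6 on a round lid reads as a 9 upside down. Two tanks trading places while the other ten behave is just what that would produce, and it is hard to explain biologically.

The quickest check is in the data you already have. If you sampled earlier dates, see whether both tanks grouped correctly then, and compare the suspect samples with each tank's previous one. Tanks often carry their own distinctive ASVs, so look for those, leaving out the taxa that respond to treatment. If your "6" carries tank 9's signature and vice versa, you have good independent evidence of a swap. Look at the tubes too, since your handwriting, the hinge position or the rack order may settle it, and check the plate map and index sheet for a transposition.

If you have spare filters or backup samples with unambiguous labels, extract and sequence those. Repeating the PCR from the existing DNA only helps if the mix-up happened after extraction.

The other possibility worth checking is that the tanks themselves were confused at dosing. In that case, each would keep its own signature but show the wrong treatment response, probably over several dates. Check the dosing log and lines, and measure the antibiotic in any retained water. If the dose really went astray, analyse by actual exposure and report the deviation, or drop both tanks if they received a mixture of treatments.

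Correct the labels only if you find independent evidence, and record the change while keeping the original metadata. Relabelling just because they then group properly would be circular. If you can't settle it, leave out those two samples and show whether the conclusion holds with them included as labelled. You still have ten tanks for that day.

Next time, write 06 and 09, underline them, and put the tank and date on the side of the tube as well.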